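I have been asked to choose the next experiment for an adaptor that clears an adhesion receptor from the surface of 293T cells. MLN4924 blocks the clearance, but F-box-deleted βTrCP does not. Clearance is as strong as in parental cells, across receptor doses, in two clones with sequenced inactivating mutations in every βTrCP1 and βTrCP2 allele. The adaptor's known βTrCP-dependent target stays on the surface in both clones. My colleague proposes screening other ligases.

A hasty verdict based on the F-box deletion alone could discard a ligase the adaptor needs. That construct can miss a dependent target at every dose while rescuing a control. If it were my only evidence, I would remove both paralogs, restore each separately in case they differ, and compare wild-type adaptor with a ligase-binding mutant, allowing for other lost interactions.

Here, though, both genes are already disabled at every allele. Rescue of the known target shows that the activity is gone, and our receptor is still cleared across its expression range. This conclusion does not depend on how the dominant negative behaves. There is also no lost receptor clearance for an add-back to restore.

I therefore accept that βTrCP is unnecessary for this effect in these cells, and I will approve the screen. The MLN4924 result points toward cullin ligases, so I will begin by finding which cullin matters. For each treatment I will divide surface signal without adaptor by signal with adaptor, and follow up those that move the ratio toward one.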